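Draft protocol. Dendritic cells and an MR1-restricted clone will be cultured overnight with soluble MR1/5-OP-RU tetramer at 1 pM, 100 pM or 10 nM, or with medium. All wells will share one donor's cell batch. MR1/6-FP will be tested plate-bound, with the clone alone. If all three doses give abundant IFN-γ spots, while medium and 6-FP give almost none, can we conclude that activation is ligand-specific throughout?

Comments. Donor variation is the usual worry, but a single batch removes it from this comparison.

More important, the control is tested under different conditions from the treatment. Something inert in one system may drive the readout in another. Blank artificial saliva, for example, leaves the cytokine IL-8 largely unchanged in three-dimensional oral tissue yet can raise it steeply in monolayers.

Here 6-FP never meets dendritic cells. Assuming that it would stay flat could overstate specificity, while simply moving it into co-culture and subtracting it could understate the response.

MR1/6-FP can stimulate at high concentrations with dendritic cells despite a negative plate-bound result. The effect is unexplained and documented for just one clone, so measure it:

1. Give dendritic cells both soluble tetramers at matched doses, from 0.01 pM to 10 nM.
2. Plot each against the medium-only co-cultures, claiming clean specificity only where 6-FP remains at background.
3. Investigate any upturn by omitting dendritic cells, and by comparing anti-MR1 with isotype antibody across doses.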